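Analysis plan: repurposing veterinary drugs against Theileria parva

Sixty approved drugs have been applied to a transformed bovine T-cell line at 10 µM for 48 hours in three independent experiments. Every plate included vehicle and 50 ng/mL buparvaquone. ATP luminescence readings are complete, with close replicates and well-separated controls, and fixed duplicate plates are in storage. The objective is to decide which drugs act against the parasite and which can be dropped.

The primary endpoint will be parasite nuclei per host cell. ATP cannot serve this purpose, because host proliferation can continue for days despite parasite loss comparable to that caused by buparvaquone. Good control separation does not validate ATP for drugs with other mechanisms.

All stored wells will be stained with DAPI and for H3K18me1, whatever their luminescence. We will record host numbers and count parasite nuclei in at least 50 cells per condition in each experiment.

Parasite reduction, defined as 1 − (treated mean / vehicle mean), will be plotted against relative host count. A drug will qualify if its mean lies more than three standard deviations below vehicle, using variation among vehicle wells. Host inhibition will not be required, and no drug will be dropped without a parasite count.

Hits with normal host numbers will be classed as host-sparing, without implying a parasite target. Those that also deplete host cells will undergo toxicity testing in uninfected lymphocytes. Confirmation will use lower doses, a second infected line and a schizont surface stain. Conclusions will be limited to reduced load in culture.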